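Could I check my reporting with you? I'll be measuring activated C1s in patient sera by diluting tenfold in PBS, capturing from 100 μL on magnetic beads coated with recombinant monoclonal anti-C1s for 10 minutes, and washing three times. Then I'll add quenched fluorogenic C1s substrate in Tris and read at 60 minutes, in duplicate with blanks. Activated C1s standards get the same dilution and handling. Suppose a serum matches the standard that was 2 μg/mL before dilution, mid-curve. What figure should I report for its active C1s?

I'll start by tracking the dilution. The 2 μg/mL standard becomes 0.2 μg/mL, so its 100 μL presents 20 ng to the beads. The serum undergoes the same dilution, capture and washes, so those factors cancel when the signals match, assuming comparable recovery. Incomplete capture in ten minutes is shared by both, and a mid-curve reading argues against substrate exhaustion.

I do wonder whether C1r, MASP1 or MASP2 could be counted as C1s. To matter, one would have to survive three washes and supply activity comparable to a good fraction of that 20 ng. A monoclonal anti-C1s antibody is unlikely to capture the MASPs appreciably, and MASP2 is scarce anyway. C1r could accompany C1s as its binding partner, but it is a very narrow protease with weak activity on typical C1s peptides. I would expect little contribution from any of them.

I would report 2 μg/mL active C1s in the original serum, calibrated against the activated C1s standard. I would not multiply by ten, because labelling the standard by its concentration before dilution already accounts for that step.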